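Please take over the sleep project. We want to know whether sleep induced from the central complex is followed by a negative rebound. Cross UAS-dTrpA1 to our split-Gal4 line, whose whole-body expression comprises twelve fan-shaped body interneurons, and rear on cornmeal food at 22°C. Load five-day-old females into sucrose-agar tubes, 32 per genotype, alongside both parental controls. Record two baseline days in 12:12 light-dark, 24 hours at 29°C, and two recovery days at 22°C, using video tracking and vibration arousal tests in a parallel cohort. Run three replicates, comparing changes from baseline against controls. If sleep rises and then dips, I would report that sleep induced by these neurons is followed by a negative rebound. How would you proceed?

Warming to 29°C does more than open dTrpA1, so I begin there. Heat tends to increase daytime sleep and disrupt night sleep, and flies may compensate afterwards. Both parental controls undergo the same shift, however, so those effects are measured. Controls recovering lost sleep could make the experimental flies look low by comparison, but each genotype's own baseline lets me distinguish that from a true dip. A full 24 hours of heat also covers every circadian phase, and the continuing light cycle should limit clock drift.

Next I ask whether the channel acts at the wrong time or place. At 22°C it should be largely closed, so activation during rearing or baseline is unlikely. Expression in leg or ventral nerve cord neurons could immobilise flies and mimic sleep, but the stated whole-body pattern is just twelve fan-shaped body interneurons. Video will separate stillness from feeding and grooming, and the arousal tests will show whether that stillness is reversible and has a raised threshold. Vibration itself disturbs sleep, but using a parallel cohort keeps it out of the rebound measurement.

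The food deserves a thought too. Sucrose agar lacks protein and can dry in the warmth, but five days on it is modest, all genotypes share it, and it supports little larval growth to confuse tracking. Flies that sleep more might eat less and then stay awake from hunger. Sugar remains available throughout, though, and the video would reveal a surge in feeding. That possibility, like adaptation of the stimulated neurons, concerns why a rebound happens, whereas your claim is only that one follows.

I would proceed as planned. If sleep rises and then falls below baseline, with both changes exceeding those in both parental controls, I would be fairly confident in your wording and see little risk that it overstates the result.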